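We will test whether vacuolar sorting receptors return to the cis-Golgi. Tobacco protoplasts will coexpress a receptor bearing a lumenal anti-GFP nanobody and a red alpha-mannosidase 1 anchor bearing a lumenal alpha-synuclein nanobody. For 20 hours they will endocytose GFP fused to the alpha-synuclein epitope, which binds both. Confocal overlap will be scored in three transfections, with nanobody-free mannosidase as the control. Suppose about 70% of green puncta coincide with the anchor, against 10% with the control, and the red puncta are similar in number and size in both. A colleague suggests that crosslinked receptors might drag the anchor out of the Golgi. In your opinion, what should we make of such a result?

Let's draw the pieces and ask what else each could do. The GFP carries one site for each nanobody, so it joins one receptor to one anchor. That makes a tether, with little scope for a large aggregate. Could the tether pull the wrong way, as our colleague suggests? In principle it could, but the two must first meet, and mannosidase resides in the early Golgi. Even dragging afterwards would usually mean that the receptor had returned there.

For relocation to explain 70% overlap, we would need visible anchor in most of the endosomes holding labelled receptor. We should then see extra red puncta, or smaller ones as the stacks lost signal. Their number and size are similar, so substantial dragging is unlikely, although a little could escape notice.

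Next we take the anchor's nanobody and the long incubation. Could overexpressed anchor leak to endosomes and collect GFP itself over 20 hours? That too should add a red population, which we don't see. The remaining ingredients, including the red tag, transfection, medium and optics, are shared with the control. Its 10% shows how little overlap they produce, even with endosomes lying near Golgi stacks.

We should read this as good evidence that receptors labelled by endocytosis return to the cis-Golgi and are trapped there. The 70% reflects accumulated capture, so it gives neither normal occupancy nor a recycling rate. An independent Golgi marker would confirm the identity of the puncta, but the dragging suggestion doesn't overturn the result.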